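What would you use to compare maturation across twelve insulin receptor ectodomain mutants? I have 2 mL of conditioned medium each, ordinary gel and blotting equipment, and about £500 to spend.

I would use a reducing western blot of the conditioned medium and compare the fraction of receptor cleaved in each mutant. Furin splits the precursor into alpha and beta chains, so one antibody that sees both precursor and a product gives a ratio largely independent of loading.

Use an antibody to your C-terminal tag, if there is one. Expect precursor at roughly 160 to 180 kDa and the truncated beta chain around 40 to 50 kDa, plus any fusion partner. For untagged protein, buy an alpha-chain antibody validated for blotting, which will show mature alpha at about 120 to 135 kDa. Check the epitope, because many insulin receptor antibodies recognise the cytoplasmic region that your constructs lack.

Clarify the medium and run about 20 µL with 100 mM DTT on a 4 to 12% gel, or 7.5% for the alpha blot. Include wild type on every gel, mock medium and a wild-type dilution series to check linearity. Wet transfer helps recover the large precursor. Calculate product divided by product plus precursor from unsaturated images, and compare with wild type, since the bands transfer unequally. If signals are weak or serum albumin distorts the lanes, enrich 0.5 mL on tag resin or wheat germ agglutinin beads, preferring the tag because lectins select among glycoforms.

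Allow roughly £300 for antibody, £100 for consumables and the remainder for Endo H. Digest wild type and any abnormal mutants, looking for greater sensitivity as evidence of immature glycans. Even the mature receptor retains some sensitive glycans, so a partial shift is normal. If you already own the antibody, add PNGase F to sharpen the bands.

Medium only shows what was secreted, so record total signal too. A weak or empty lane could mean poor expression or retention in the endoplasmic reticulum. To separate these, repeat the interesting mutants in independent transfections and blot cell lysates alongside the medium.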